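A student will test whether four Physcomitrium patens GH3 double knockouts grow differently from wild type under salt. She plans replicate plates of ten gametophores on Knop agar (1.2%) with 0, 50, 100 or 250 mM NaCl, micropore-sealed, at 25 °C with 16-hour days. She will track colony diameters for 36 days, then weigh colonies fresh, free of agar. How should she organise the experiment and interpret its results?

Let's follow one gametophore. Its leaves are mostly one cell thick, so we transfer it quickly. On 250 mM NaCl it meets roughly 1.1 MPa of extra osmotic pressure and loses water within minutes. Could we be measuring only shock? This moss generally survives that dose, and 36 days leaves ample time to acclimate, so our diameter curves should separate an initial lag from slower growth.

Over the following weeks, water escapes through the micropore tape. A loss of roughly 10 to 20% would turn 250 mM into about 280 to 310. That shifts the dose but preserves the treatment order and affects all genotypes alike. We pour equal, deep plates and weigh a few to track it.

So we can go ahead, using similarly sized, same-age gametophores of all five lines at every dose, rotating shelf positions and treating plates as replicates. We photograph through the lids, record bleaching, and weigh each plate's colonies immediately after opening. We then compare each line with its own salt-free growth and test the genotype-by-salt interaction. A proportional difference shared by all four knockouts supports a role for GH3 in the salt response, whereas equally reduced growth everywhere indicates a general growth effect. Diameter reports spreading, and fresh weight reports tissue plus water, so we read them together.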